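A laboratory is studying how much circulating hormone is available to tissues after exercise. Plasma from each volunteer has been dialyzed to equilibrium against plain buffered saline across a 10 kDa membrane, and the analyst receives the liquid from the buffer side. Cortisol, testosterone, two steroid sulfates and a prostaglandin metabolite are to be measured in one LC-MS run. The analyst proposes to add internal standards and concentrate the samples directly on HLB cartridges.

The choice of preparation depends on whether the sample contains protein. Whole plasma needs precipitation to protect the column, and the falling protein can carry bound analytes into the pellet. When total plasma concentrations are wanted, a brief proteinase K digestion before zinc sulfate and methanol precipitation can reduce that loss.

These samples, however, come from the buffer side of a membrane that holds back albumin and the hormone-binding globulins. There is no carrier protein to digest or precipitate, so the analyst's proposal is correct.

Mix each dialysate with internal standards and load it onto conditioned HLB. Wash with water to remove salts, follow with 5% acetonitrile, and elute with acetonitrile. HLB suits this mixed panel because strong anion exchangers can trap sulfates, while MTBE extraction leaves conjugates behind.

Validate the extraction in the ordinary way, dividing the raw peak area of buffer spiked before extraction by that of an extract spiked afterwards. Report the results as free concentrations, allowing for any dilution during dialysis.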